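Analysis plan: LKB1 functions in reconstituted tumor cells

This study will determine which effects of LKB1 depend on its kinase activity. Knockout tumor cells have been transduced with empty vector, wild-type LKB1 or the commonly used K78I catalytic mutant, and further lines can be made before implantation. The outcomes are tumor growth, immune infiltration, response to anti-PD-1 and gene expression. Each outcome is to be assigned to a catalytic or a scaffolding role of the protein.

Rationale. Rescue data arise when a reintroduced protein supplies both binding surfaces and some amount of catalysis to processes that differ in how much catalysis they need. Although widely called kinase-dead, K78I reportedly has about 10% of wild-type activity. It can therefore restore near-normal expression and anti-PD-1 sensitivity while leaving growth unchecked. Treating it as inactive would wrongly assign functions to scaffolding.

Groups. We will add D194A as the inactive control and analyze K78I as a partial-activity condition. Both will be matched to wild type for protein level. Every claim of kinase independence will rest on D194A, which we expect to resemble the knockout transcriptionally.

Activity. Phospho-SIK or phospho-AMPK will be compared with empty vector for every allele. A dilution series of wild-type lysate in knockout lysate must demonstrate detection below 10% of normal signal before we call any allele inactive.

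Scoring. Each outcome will receive its own rescue fraction, (mutant − empty vector)/(wild type − empty vector). Transcription will be scored on log expression of genes clearly changed by wild type. Because responses can saturate, these fractions will not be read as enzyme activities.

Decision rules. Rescue by K78I without rescue by D194A will suggest a low activity requirement. Rescue by neither will suggest a higher requirement. Rescue by both will support kinase independence.

Supporting checks. Any mutant that fails to rescue will be tested for normal localization and partner binding, since structural damage could remove scaffolding too. Where feasible, we will test whether a constitutively active substrate rescues the knockout.

Limits. Residual activity may depend on substrate and expression, and our thresholds will be inferred without titration. Evidence for a low activity requirement is less direct for immunotherapy than for transcription, so D194A will enter the treatment arms. If that line is unavailable, we will describe K78I as hypomorphic, list what it restores and state that excluding scaffolding requires an inactive allele.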